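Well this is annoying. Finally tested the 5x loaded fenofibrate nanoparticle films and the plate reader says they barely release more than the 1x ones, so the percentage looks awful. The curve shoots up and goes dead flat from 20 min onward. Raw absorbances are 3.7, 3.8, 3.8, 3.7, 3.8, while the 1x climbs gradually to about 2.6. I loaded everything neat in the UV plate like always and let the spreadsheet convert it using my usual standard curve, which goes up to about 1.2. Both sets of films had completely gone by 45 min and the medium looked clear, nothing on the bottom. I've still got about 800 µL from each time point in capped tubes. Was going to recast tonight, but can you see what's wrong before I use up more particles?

Don't recast. Your plate reader is saturating at about 3.8, which explains the flat line. The 1x readings above 1.2 are also beyond your curve, so reread both sets.

1. Warm the saved samples to the test temperature and mix, checking for precipitate.
2. Dilute in release medium, including its surfactant. Try 20-fold for the 5x (50 µL plus 950 µL) and fivefold for the 1x.
3. Read with matching blanks and standards at equal well volumes, aiming for 0.2 to 1.0, then multiply back.
4. Check that a further twofold dilution halves the blanked reading.

Expect the final 5x sample to read roughly 0.65, or somewhat higher. If it's much lower, assay an unused film for content. Clear medium can still contain nanoparticles, so filter at 0.02 µm before diluting if you need strictly dissolved drug.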